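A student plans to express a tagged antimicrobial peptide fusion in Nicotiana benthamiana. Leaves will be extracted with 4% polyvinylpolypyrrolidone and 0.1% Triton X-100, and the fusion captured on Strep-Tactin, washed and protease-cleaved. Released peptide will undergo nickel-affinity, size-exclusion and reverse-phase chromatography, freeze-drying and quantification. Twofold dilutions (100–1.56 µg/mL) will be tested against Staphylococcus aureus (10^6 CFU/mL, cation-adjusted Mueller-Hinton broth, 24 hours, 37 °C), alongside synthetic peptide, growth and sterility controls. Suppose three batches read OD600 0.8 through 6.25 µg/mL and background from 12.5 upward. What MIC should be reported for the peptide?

The MIC is the lowest concentration that prevents visible growth, so the obvious reading is 12.5 µg/mL.

That would mislead if something carried over from the extraction were inhibiting the bacteria, with Triton X-100 and leaf phenolics the natural suspects. However, either would have to survive purification and remain active after dilution into broth. Polyvinylpolypyrrolidone binds much of the phenolic material at the outset, and washing the captured fusion removes most of the detergent, which starts at only 0.1%. Three further separations follow, based on metal binding, size and hydrophobicity. An inhibitory amount is very unlikely to accompany the peptide through them all, and the synthetic peptide provides a comparison that has never contacted leaf extract.

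The obvious reading therefore holds. With the growth and sterility controls behaving normally, report an MIC of 12.5 µg/mL against this S. aureus strain in all three batches, specifying cation-adjusted Mueller-Hinton broth, 10^6 CFU/mL and 24 hours at 37 °C.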